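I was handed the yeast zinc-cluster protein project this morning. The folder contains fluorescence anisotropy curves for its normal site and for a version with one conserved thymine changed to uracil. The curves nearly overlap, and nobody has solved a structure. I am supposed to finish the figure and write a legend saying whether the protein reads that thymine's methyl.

I can't write "no" yet. Without the methyl, the complex might settle into another shape that binds equally well. Evidence for that is slim, but I can check.

I'll put cytosine and 5-methylcytosine at that spot and titrate all four duplexes in replicate. I'll also digest end-labeled thymine, uracil and methylcytosine versions with DNase I, alone and with saturating protein. If methylating cytosine restores binding and the footprint looks normal, recognition is supported. If uracil changes cleavage only when protein is present, those overlapping curves describe different complexes. Meanwhile, my legend will say "contact unresolved."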